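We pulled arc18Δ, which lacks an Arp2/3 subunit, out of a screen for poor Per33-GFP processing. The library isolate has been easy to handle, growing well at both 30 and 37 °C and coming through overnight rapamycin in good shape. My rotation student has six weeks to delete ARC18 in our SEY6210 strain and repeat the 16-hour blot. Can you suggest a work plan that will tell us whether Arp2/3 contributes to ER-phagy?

Build the project around brief Arp2/3 inhibition and a three-hour readout. Your isolate is fitter than I would expect for a damaged Arp2/3 complex, and repeated passage may have selected a suppressor. A new deletion will probably be sicker. Severe actin-patch defects, including fresh end3Δ, cause so much death during overnight rapamycin that cleavage becomes uninterpretable at any culture volume.

In the first two weeks, make the knockout and a separate strain with distinguishable fluorescent tags on Atg11 and Atg40. Spot the old and new deletions with their parents at 25 and 37 °C, ideally including a remake in the library's parent. If heat stops only the new deletions, suspect suppression, though growth alone cannot prove it.

In week three, use a viability dye after three and 16 hours of rapamycin, on both the fresh mutant and inhibitor-treated cells. I cannot predict the dead fraction in your background. Should the knockout survive well, the original blot is still suitable.

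In week four, treat the tagged strain with 250 µM CK-666 for 90 minutes, then add 200 ng/mL rapamycin. Include a DMSO control, and confirm inhibition by checking actin-patch dynamics in parallel. At zero and three hours, determine what percentage of Atg11 puncta also contain Atg40. The control value should approximately triple, and a weaker increase indicates a defect. Do not extend this treatment to obtain a blot, because ER degradation is slow and the inhibitor also kills during overnight treatment.

In week five, address degradation, which the imaging does not measure. Assay the milder pathway mutant myo5Δ at 16 hours, taking free GFP as a fraction of free plus fused GFP and scaling it to wild type.

In week six, check GFP-Atg8 cleavage in myo5Δ and in briefly inhibited cells. Intact bulk autophagy would show that the effect is selective.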